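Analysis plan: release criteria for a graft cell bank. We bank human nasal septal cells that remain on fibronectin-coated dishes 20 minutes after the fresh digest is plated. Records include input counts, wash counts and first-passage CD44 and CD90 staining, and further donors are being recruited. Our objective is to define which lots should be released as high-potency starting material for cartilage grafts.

Neither attachment nor marker positivity will define potency. Roughly half the digest can attach, far exceeding progenitor frequency, and cultured cells become marker-positive and grow similarly regardless of selection.

Release criteria will rest on three-dimensional matrix production, where attached cells have shown no advantage over unsorted cells. For each new donor, passage-matched attached, unattached and unsorted cells will undergo glycosaminoglycan measurement after 21 days in alginate. We will also compare collagens I and II and three-lineage differentiation, because collagen expression and unattached-cell multipotency are disputed. Evidence varies between laboratories, so several donors will be checked before thresholds are fixed.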